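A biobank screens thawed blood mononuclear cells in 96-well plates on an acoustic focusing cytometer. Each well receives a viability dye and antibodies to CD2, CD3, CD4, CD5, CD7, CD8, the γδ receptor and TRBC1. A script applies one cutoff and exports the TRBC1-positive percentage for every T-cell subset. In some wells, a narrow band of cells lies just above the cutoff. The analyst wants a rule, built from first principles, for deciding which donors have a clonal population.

Start with the cell. Each αβ T cell builds its receptor with either TRBC1 or TRBC2, and its descendants keep that choice. A polyclonal population therefore contains both, whereas a clone contains one.

The script assumes that everything above its cutoff uses TRBC1 and everything below uses TRBC2. Weak signal breaks this assumption. It can come from a TRBC1 clone, a TRBC2 clone or a staining artefact that is common even in benign samples. The artefact's mechanism is unsettled. Since all three can give the same intensity, no cutoff separates them, and the narrow bands must be exported as indeterminate. The missing information is a direct measurement of the other isoform, which leads to these steps.

1. Select live T cells, remove γδ cells and define each suspect population by its other markers. A gate drawn on weak TRBC1 would guarantee the very uniformity being tested.
2. Restain with TRBC1 and TRBC2 in the same well. Acquire at least 200 events per gate and plot the two signals against each other.
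3. Compute R = TRBC2-positive events / TRBC1-positive events. Taking over 85% of one isoform as restriction gives limits of 15/85 and 85/15. Thus R below 0.18 or above 5.7 indicates restriction.
4. The ratio needs detectable receptor, so repeat with cytoplasmic staining if surface CD3 or TRBC is weak or missing. Record absence of both isoforms as aberrant loss.
5. Background T cells are a mixture, so confirm that they form two clear groups, with R near 1.3 for CD4+ and 1.8 for CD8+ cells. The limits rest on narrow evidence, so verify them with thawed control cells on this instrument.

Flag a donor as clonal once restriction is shown. Wells that cannot be repeated remain indeterminate, since weak staining neither establishes nor excludes a clone.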